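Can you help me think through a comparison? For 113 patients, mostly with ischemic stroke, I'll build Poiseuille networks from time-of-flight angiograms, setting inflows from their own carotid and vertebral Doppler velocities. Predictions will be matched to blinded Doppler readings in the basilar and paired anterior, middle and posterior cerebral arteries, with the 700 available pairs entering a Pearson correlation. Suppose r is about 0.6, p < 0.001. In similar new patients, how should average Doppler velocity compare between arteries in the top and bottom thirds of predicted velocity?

The first consideration is that the 700 pairs come from only 113 people. Arteries within a patient share inflow measurements, age, haematocrit and other influences, so the pooled p value overstates the precision. For that to make the association spurious, however, the effective sample would have to shrink to about ten observations. Even counting each patient as just one observation, a correlation of 0.6 gives a t statistic near 8, still far beyond p = 0.001, with a rough 95% interval of 0.47 to 0.71. Clustering widens the uncertainty without threatening the direction.

A second consideration is that artery types differ systematically. Middle cerebral velocities usually exceed posterior cerebral and basilar velocities, so some of the correlation may come from reproducing that ordering, and some from the measured inflows. This would matter for a claim that the model detects abnormalities within one artery type. The comparison here concerns pooled arteries in similar patients, where the same sources of variation will recur and contribute legitimately to the ranking. Because the intracranial readings are blinded and are not used to fit the model, there is also little reason to expect much shrinkage in new patients.

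The size of the difference follows from the correlation. For roughly normal values, the top and bottom thirds of predictions average about 1.09 standard deviations above and below their mean. With an approximately linear relationship, the measured velocities should average 0.6 times that, or about 0.65 standard deviations either side of the Doppler mean.

In similar new patients, arteries in the top predicted third should therefore have clearly higher average Doppler velocity than those in the bottom third, by roughly 1.3 standard deviations. If the Doppler standard deviation were 20 cm/s, for illustration, the gap would be about 26 cm/s, although individual arteries in the two groups would still overlap.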